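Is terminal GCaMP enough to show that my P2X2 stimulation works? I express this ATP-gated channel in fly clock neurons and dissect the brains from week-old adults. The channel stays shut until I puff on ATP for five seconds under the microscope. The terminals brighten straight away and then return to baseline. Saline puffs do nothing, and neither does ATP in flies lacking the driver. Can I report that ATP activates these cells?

**Best answer:** Yes, you can. Terminal calcium becomes a doubtful guide when a channel has been conducting for days, because calcium entry can readjust while firing remains suppressed. Your channel first opens during the puff, so the neurons have had no such period of altered activity.

Calculate ΔF/F against the seconds before each puff, average the repeats within each brain, and compare with your saline and driverless controls, treating brains as replicates. A prompt, reversible rise that needs both ATP and the channel supports activation, and you can report it that way.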